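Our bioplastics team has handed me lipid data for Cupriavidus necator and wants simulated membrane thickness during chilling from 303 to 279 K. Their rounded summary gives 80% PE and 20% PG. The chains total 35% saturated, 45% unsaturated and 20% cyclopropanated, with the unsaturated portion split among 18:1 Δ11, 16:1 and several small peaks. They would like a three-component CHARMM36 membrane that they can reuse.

If I give every lipid the usual sn-1 palmitoyl, I get 50% saturation where I need 35%. Collapsing the unsaturated pool into 18:1 Δ11 would also erase differences in length and kink position. Both choices favor tight packing and could produce false thickening on chilling.

I will therefore represent that pool with 18:1 Δ9, whose centrally placed bend makes up for some missing diversity, and use cy17:0 cis-9,10 for the cyclopropanes. Each class's share is Σxᵢnᵢ/ΣxᵢNᵢ, where xᵢ is a lipid's mole fraction, nᵢ its chains in that class and Nᵢ its total chains.

Taking 70% POPE, 10% dioleoyl PE and 20% PG with two cy17:0 chains meets every target. Two species have no saturated tail, which is what brings the total down.

Support for this approach comes from E. coli simulations, and findings elsewhere are uneven. I will test it against the full composition at several temperatures, with microsecond replicates at 279 K. Area, thickness and trans dihedral fraction should agree in both value and slope before I pass the model on.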